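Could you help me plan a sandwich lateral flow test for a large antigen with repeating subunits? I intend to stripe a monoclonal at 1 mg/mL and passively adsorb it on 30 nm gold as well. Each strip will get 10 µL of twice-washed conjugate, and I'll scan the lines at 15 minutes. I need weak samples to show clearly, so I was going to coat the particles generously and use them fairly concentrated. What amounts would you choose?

Being generous could cost you signal, because your one antibody both captures and detects. In lumpy skin disease virus strips built that way, the line fades as conjugate rises from optical density (OD) 0.5 to 2, and as each particle carries more antibody. Two washes and a multivalent target don't prevent it. The detector may be covering the epitopes needed for capture, though that is unproven. Labs also differ in their results: strips using one Salmonella clone improve until background limits them at OD 4–6. Find your own amounts as follows.

1. Mix gold with increasing amounts of antibody, add salt, and note the lowest loading that keeps it red. This is your minimum stabilizing loading.

2. Make conjugates at 0.5, 1, 1.5 and 2 times that minimum. Inspect their spectra for a broadened or shifted peak, especially at half loading, where gold can aggregate.

3. Test every usable conjugate at OD 0.5, 1, 2, 4 and 8, giving up to 20 combinations. This step matters most, because it varies both amounts together and includes the low end. Keep to 10 µL throughout, as the best OD depends on volume.

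4. Run each combination with a blank and a weak positive in your real sample matrix. Select the strongest line whose blank is clean.

5. Repeat in duplicate at half, the same and double the selected OD, again with blanks.

6. Confirm the choice on serial antigen dilutions before claiming any gain in detection limit.

If you can obtain an antibody against a distinct epitope, use that pair provided its blanks are clean. Check both orientations and put it through the same grid, since some pairs also prefer lighter coating. Otherwise, build your strips with the winning single-clone combination, even if it uses far less gold than you expected.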